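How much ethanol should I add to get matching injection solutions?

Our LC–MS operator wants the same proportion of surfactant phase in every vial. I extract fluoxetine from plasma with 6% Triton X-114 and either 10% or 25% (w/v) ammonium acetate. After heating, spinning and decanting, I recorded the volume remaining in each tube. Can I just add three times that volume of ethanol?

Best answer: Hold off on the 25% tubes. That much salt can leave the surfactant between two aqueous layers, so your recorded volumes may include salty water from underneath. Scaling ethanol to those numbers would overdilute the extract.

Re-spin and look below the viscous phase. If there is liquid there, put a microsyringe tip at the very bottom and withdraw it slowly. Remeasure the surfactant, then add three times that volume. Your 10% volumes should be usable, provided those tubes had two layers with the surfactant lowest.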